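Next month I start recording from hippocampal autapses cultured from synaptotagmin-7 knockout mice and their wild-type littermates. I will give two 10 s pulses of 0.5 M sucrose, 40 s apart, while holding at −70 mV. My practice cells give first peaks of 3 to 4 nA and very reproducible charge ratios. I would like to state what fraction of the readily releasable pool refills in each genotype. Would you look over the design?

Add one thing to your protocol: a 5 mV hyperpolarizing test step about 100 ms ahead of each pulse. Its amplitude divided by the peak capacitive current gives the access resistance for that response.

The first sucrose exposure can leave that resistance about twice as high for the second. This estimate rests on little evidence, so verify it on your rig. At 3.5 nA, an extra 8 MΩ uncompensated would cut the second peak by nearly 30% despite complete refilling. Charge is usually less distorted, but the error can be very reproducible.

Use stable compensation and preset exclusion limits, and list both resistances and their ratio for each genotype. To gauge the bias, rescale the current magnitudes point by point as I/(1 − I × R/V), where R is uncompensated resistance and V is 70 mV, before removing the plateau and integrating.

Frame your result as recovery in knockouts relative to identically recorded littermates, rather than a fraction refilled. Confirm that resistance changes and amplitudes are similar before attributing a difference to genotype.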